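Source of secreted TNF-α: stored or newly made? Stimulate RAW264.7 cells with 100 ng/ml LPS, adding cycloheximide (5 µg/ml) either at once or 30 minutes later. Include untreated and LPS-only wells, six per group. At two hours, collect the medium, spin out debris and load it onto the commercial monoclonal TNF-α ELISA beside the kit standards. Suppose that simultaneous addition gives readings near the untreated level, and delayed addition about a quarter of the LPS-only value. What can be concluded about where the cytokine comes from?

Let's start with what each explanation predicts. If LPS releases a store of finished TNF-α, we should still collect plenty when translation is blocked from the outset. If the protein has to be made, simultaneous cycloheximide should leave us near baseline, and a 30-minute head start should let some through.

Now we follow the cycloheximide, because it stays in the medium after the spin and goes onto the ELISA plate, while the standards contain none. Could it suppress the reading? At 5 µg/ml we have about 18 µM of a small, uncharged ribosome inhibitor, with no expected ability to denature TNF-α or block antibody binding. It is also washed away before the enzyme reaction. It would need to erase nearly all the signal, which is implausible, and both treated groups carry the same concentration yet give different readings. Any solvent carried in with it would be far too dilute to do this.

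What else does it do to the cells? Cycloheximide with LPS can promote macrophage apoptosis, but we would need almost complete loss of function very early in a two-hour experiment, and substantial death generally takes longer. We might also imagine that a store needs a newly made protein for its release. That is formally possible, but the shedding enzyme TACE is already present and is activated without translation, so it is an unlikely explanation.

We can therefore conclude that the TNF-α secreted over these two hours depends on new protein synthesis and is very likely newly made, with little contribution from a preformed protein store. The quarter seen after delayed addition fits protein translated in roughly the first 30 minutes and then processed and released, with most production normally coming later. Since we blocked translation, this does not tell us how much came from existing mRNA and how much from new transcripts.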